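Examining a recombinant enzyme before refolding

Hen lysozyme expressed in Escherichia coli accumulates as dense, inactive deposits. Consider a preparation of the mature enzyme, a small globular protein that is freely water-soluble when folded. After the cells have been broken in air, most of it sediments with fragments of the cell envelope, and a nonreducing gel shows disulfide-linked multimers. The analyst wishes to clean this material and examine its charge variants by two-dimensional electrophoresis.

The customary cleanup is a Triton X-100 wash, which has a drawback when the aggregated protein is anchored in a membrane. Such aggregates can grow in the detergent until focusing buffer no longer dissolves them, probably because their uncovered transmembrane segments adhere to one another. Lysozyme has no such segment. The envelope fragments merely sediment beside it, and disulfide bonds alone are no reason to avoid detergent. The customary wash is therefore appropriate.

Suspend the deposits in lysis buffer containing 1% Triton X-100, centrifuge, and repeat. This removes much of the lipid and some contaminating membrane protein. Follow with a low-salt rinse without detergent.

Extract for one hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. The reductant is needed to separate the cross-linked chains. Clarify the extract, bring it to 0.5% ampholytes, and confirm by reducing SDS-PAGE that little enzyme remains undissolved. Because lysozyme is very basic, it may escape an immobilized gradient and require non-equilibrium pH gradient electrophoresis.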